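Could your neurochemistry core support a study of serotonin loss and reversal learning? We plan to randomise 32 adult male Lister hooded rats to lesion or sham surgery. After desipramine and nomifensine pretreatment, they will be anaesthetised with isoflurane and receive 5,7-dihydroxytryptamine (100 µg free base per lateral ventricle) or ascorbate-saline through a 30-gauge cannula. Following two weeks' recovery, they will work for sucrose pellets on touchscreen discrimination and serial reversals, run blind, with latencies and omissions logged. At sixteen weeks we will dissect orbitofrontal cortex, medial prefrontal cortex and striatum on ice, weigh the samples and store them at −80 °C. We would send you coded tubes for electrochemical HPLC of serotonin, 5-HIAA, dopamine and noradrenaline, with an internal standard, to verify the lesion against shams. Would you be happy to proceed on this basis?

Let us follow what enters these rats and ask whether it could distort either the lesion or our measurements. The toxin can enter catecholamine terminals as well as serotonergic ones, but desipramine and nomifensine protect against uptake through the noradrenaline and dopamine transporters. Protection may be incomplete, and measuring both catecholamines will show whether appreciable loss remains in the sampled regions.

Those blockers also affect behaviour, and isoflurane temporarily alters monoamine release. However, these are single exposures shared by both groups, followed by two weeks of recovery. Ascorbate keeps the toxin from oxidising, but it is also acidic and electrochemically active. The shams account for any irritation, and the injected material will be gone long before we collect tissue. Residual toxin is similarly implausible as an interfering peak at sixteen weeks.

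We should also consider the sucrose, because serotonin loss can change appetite and motivation, which could masquerade as impaired reversal. Latencies, omissions and initial discrimination performance give us reasonable ways to recognise that. Ventricular delivery will deplete serotonin widely, so we could not attribute an effect to orbitofrontal cortex alone, but your question does not require that.

Could fibres regrow before dissection? Some sprouting is possible, although forebrain depletion after a substantial ventricular dose in adults generally lasts for months. Recovery would tend to make our endpoint understate the earlier loss, so clear depletion at sixteen weeks would support depletion during testing. Dissection on ice and storage at −80 °C limit degradation, tissue weights allow normalisation, and the internal standard tracks extraction losses. Lesioned cortical samples may approach our quantification limit, but an upper bound well below sham values would still verify the lesion.

We would be happy to proceed as planned. I am fairly confident that the risk of misleading lesion verification is low, because the shams share the relevant incidental exposures and the assay covers both serotonin depletion and its selectivity.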